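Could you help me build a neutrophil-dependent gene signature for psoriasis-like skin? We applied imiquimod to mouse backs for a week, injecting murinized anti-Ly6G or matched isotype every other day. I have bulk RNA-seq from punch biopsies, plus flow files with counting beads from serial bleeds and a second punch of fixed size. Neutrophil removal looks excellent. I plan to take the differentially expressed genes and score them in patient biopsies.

Mice given murinized anti-Ly6G can gain monocytes in blood and inflamed skin even as their neutrophils vanish. Bulk RNA reflects both changes, so your signature could include monocyte transcripts and miss genes that the two cell types share.

1. Regate live CD45+ CD11b+ cells without Ly6G, which your treatment masks. Neutrophils are Ly6C-intermediate and Siglec-F-negative, and also CD115-negative in blood. For monocytes, use CD115 in blood and high Ly6C in skin.
2. Calculate cells per microliter and per punch, since percentages climb automatically when neutrophils leave. Estimate depleted-to-isotype ratios with confidence intervals.
3. If neutrophils stayed low and the intervals exclude a material monocyte shift in both compartments, build the signature. Wide intervals call for more data.
4. If monocytes rose, first repeat with rat 1A8 and its own inflamed isotype group. Verify steady monocytes and substantial skin neutrophil loss, because this weaker antibody guarantees neither. Genetic neutropenia, checked likewise, is the fallback.
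5. In that case, take only genes that respond consistently under both regimens into the patient analysis.

No typical size is established for the rise, so measure yours.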